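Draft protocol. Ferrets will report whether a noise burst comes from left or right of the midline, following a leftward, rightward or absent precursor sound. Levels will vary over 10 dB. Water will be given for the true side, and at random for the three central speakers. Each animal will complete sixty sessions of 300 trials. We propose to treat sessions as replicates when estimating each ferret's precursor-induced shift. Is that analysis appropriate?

Comments. Sessions are replicates only if earlier ones don't change what later ones measure, and these contain feedback that penalises the very effect under study. Given time, subjects tend to trade a costly bias for a response habit that cancels it.

Each precursor could tell a ferret which spout to favour against its own impression. The pooled shift would then be too small, and a learning curve would be counted as noise. This is a suspicion for ferret hearing, but random, guaranteed or withheld water at the centre all leave one-sided errors at the other speakers. Amend the rewards before settling the analysis:

1. Train to stable, unbiased performance without precursors, and keep those trials interleaved.
2. Fit a perceptual shift for each precursor, zero for none, and one shared decision bias. Use informative priors and update after each trial.
3. Place each left/right reward boundary at the estimated perceptual shift, excluding the decision bias.
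4. Subtract a time-independent model's prediction from each session's final estimate, and regress the remainder on session number. Pool the sessions only if no trend appears.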